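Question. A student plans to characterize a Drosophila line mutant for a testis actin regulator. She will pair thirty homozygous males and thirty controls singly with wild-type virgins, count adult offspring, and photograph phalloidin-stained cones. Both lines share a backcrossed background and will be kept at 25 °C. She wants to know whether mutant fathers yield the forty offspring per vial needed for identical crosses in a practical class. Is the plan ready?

Model answer. Genetic background is the obvious concern, but backcrossing has dealt with it.

The plan resembles those in which an encouraging sign substitutes for a harder achievement, and so exaggerates it. Antiviral interfering particles, for example, can give normal counts yet suppress virus poorly, probably because many lack the interfering segment. Likewise, fertility, orderly cones and large cystic bulges can conceal failed individualization in about half of a fly's cysts. Calling that process normal requires electron microscopy of mature cysts, with enclosure and cytoplasm removal scored separately.

That error needs a gap between the measurement and the claim, and here there is none. She wants offspring and will count offspring, so any cyst failure that matters to the class is already reflected in her numbers. She should run the crosses as planned and compare the yields with forty.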